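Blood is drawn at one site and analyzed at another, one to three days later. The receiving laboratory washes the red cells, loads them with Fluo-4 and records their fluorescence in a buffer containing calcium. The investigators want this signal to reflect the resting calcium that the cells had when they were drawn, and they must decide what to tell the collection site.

Resting calcium reflects a balance between inward leak and ATP-driven extrusion. Washing replaces the plasma with buffer, so the reading depends mainly on the membrane condition and fuel that the cells arrive with.

Room-temperature heparin keeps plasma calcium available and pumps running, but warm cells exhaust their glucose, lose ATP and become leaky. They therefore read high. Warm EDTA fails too, because the leaky cells meet calcium again in the buffer. Since chelation barely changes the fresh baseline, we are free to choose the tube for preservation. Cold slows fuel use, and citrate-phosphate-dextrose-adenine (CPDA) supplies more fuel. Either holds the signal for about three days, so combining them gives a margin.

Fill CPDA tubes to volume, chill promptly and ship at 4°C without freezing, alongside healthy blood. Wash and load with glucose and calcium, then read once any transient overload has settled.

Evidence is limited and laboratories report mixed results. Calculate R(t) = signal(t) / the same donor's fresh signal at 24, 48 and 72 hours. Accept only delays where R departs from 1 by much less than your expected fractional effect.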